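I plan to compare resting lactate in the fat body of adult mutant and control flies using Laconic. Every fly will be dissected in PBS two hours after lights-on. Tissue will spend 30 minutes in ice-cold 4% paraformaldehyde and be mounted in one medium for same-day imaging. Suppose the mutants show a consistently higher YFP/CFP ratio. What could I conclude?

Best answer: Many readers will suspect daily metabolic rhythms, but you sample everyone at the same hour, so that isn't the explanation.

Consider instead that a destructive step sits between the biology and the measurement. People tend to write off such samples, forgetting that the small thing being detected can be tougher than the whole. Spiders shelved in 95% ethanol for years can yield thousands of coding sequences from RNA, probably because drying slows breakdown and overlapping fragments suffice.

Your lactate may escape, but the microscope reads the sensor, which stays behind and possibly keeps its shape. Calling the result an automatic artifact could throw away a real phenotype.

In adult mushroom bodies, Laconic and Pyronic do report relative resting differences after 30 to 45 minutes of cold fixation, with no live imaging. Ldh knockdown raises the Laconic ratio in γ lobes, meaning less lactate. Your result would suggest less lactate too, but the evidence is narrow and doesn't cover fat body.

To check, bathe fresh fat body in 40 mM lactate or PBS alone, and process it exactly like your samples. Lactate should lower YFP/CFP. If so, report relatively lower resting lactate in the mutant, using one value per fly and making no claim about concentration or flux.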